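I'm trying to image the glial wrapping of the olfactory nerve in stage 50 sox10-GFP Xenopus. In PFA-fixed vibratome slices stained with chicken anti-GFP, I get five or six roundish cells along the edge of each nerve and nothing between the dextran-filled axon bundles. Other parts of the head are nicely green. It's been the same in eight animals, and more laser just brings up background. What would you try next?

I'd stain for vimentin. At this stage, sox10-GFP can label just a few round surface cells of unknown identity, even with anti-GFP, and miss the spindle-shaped glia that wrap the bundles. That fits your eight consistent animals and good staining elsewhere, but results vary between labs, so check it in your line.

First add DAPI to your existing slices. Elongated, GFP-negative nuclei between the bundles would point to unlabeled glia. Then stain for vimentin in far-red (1:250, two nights at 4°C). Look for processes around the bundles in cross section, since surface fibroblasts may stain too. For whole-cell outlines, electroporate membrane GFP along the nerve, since thin sheaths hold little cytoplasmic GFP.

Poor antibody penetration is less likely, but if GFP processes appear only at the cut surfaces, switch to 15 µm cryosections.

If you still see no internal nuclei or processes, electron microscopy of a few cross sections would settle where the wrapping lies.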